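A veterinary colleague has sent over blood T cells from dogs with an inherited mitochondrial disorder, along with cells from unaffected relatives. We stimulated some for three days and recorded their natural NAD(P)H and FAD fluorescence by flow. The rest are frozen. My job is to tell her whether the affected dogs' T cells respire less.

I can't count on NADH piling up as it does after sudden inhibition. Chronically impaired mouse B cells can remain near resting NAD(P)H when activated, pushing FAD/(NAD(P)H+FAD) above controls. Results elsewhere conflict, and canine T cells could go either way.

So I need unstimulated and stimulated cells from both groups, given 45–60 minutes with or without glucose. After a baseline, I'll add oligomycin, titrating around 10 µM, and wait for a plateau. Little NAD(P)H gain beside responsive controls would suggest impairment, however high the starting ratio. I'll test that conclusion by respirometry.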